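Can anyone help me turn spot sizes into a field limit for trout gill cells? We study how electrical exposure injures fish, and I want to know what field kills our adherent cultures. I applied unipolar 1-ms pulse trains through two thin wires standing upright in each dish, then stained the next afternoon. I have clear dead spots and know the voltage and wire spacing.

Most people would simulate the wires and read off the field at the edge of each spot. With your protocol, that can mislead twice. Millisecond trains can wrap a thin negative wire in bubbles, which reroute current around both wires by an amount you can't calculate afterward. By the next afternoon, dead cells may also have lifted off and been replaced, making the culture seem more resistant.

Run fresh dishes in well-buffered medium. Try a 1.2-mm cathode with a 0.5-mm anode, 2.2 mm between centers, and aim for a border 0.3–1 mm from the anode. Add propidium after 2–4 hours. Measure from the anode's center to the edge, at right angles to the line between the wires. Simulate your dish at 1 V, read the field there about 5 µm above the plastic, and multiply by your voltage.

Labs have had mixed outcomes, so test this on your cells. Look for gas at your highest setting, and stain separate dishes at several times to find the biggest spot after resealing. Slowly dying cells may need a longer wait.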